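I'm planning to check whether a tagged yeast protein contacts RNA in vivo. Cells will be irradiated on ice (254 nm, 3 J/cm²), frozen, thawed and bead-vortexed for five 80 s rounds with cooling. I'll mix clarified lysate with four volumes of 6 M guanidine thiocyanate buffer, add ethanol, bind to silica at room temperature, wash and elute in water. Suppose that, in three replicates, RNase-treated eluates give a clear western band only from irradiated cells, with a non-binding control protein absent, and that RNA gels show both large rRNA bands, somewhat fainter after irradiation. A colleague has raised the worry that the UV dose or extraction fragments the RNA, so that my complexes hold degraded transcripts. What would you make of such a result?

Several of your steps could nick RNA. UV causes some breaks, thawing and bead-beating release nucleases, and vortexing adds heat and shear. Cooling limits this, guanidine then inactivates RNases, and ethanol, silica and water do little harm. Extensive fragmentation would replace the large rRNA bands with a smear, yet you still see both. Their fading fits modest photodamage and crosslinking, which shifts RNA out of its usual band or reduces recovery. Besides, breakage cannot create a covalent protein–RNA link. Severe breakage would mainly cost you signal, as short fragments bind silica poorly.

The column might also retain free protein once ethanol is added, or protein damaged by UV. That would need to account for your entire band, which is unlikely after strong denaturation, with both the unirradiated sample and the non-binding protein negative.

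I would read this as good evidence that your protein directly contacts RNA in the cells, since the crosslinks formed before lysis and your RNase treatment simply frees the protein to run as a sharp band. The rRNA does not prove that every bound transcript is full length, but your conclusion does not require that, and I would keep the protocol as it is.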